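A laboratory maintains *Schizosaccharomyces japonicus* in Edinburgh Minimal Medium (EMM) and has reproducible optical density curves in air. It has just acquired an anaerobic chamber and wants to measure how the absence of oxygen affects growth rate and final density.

**1. Can the laboratory count on growth in its usual medium?**

No. Hopanoids let this yeast do without added sterols, and anaerobic rates in EMM at 37 °C can be close to aerobic ones. Nevertheless, reports on EMM conflict, and neither temperature nor any other cause has been established. A local pilot at the intended temperature must come first.

**2. How should that pilot be run?**

Grow aerobic starters in EMM and in yeast extract with supplements (YES). Passage each in the matching deoxygenated medium inside the chamber, to the end of exponential phase, before inoculating the flasks to be measured. Otherwise, divisions supported by leftover lipids can pass for anaerobic growth. Follow both media in air as well, and include *S. pombe*, whose sustained growth in the chamber would suggest oxygen contamination.

**3. Which outcome would justify changing medium, and to what?**

Growth in aerobic EMM and anaerobic YES, with none in anaerobic EMM, implicates the medium under these conditions. The tested options are YES, if rich medium is acceptable, and buffered, supplemented yeast nitrogen base, if it must be defined.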